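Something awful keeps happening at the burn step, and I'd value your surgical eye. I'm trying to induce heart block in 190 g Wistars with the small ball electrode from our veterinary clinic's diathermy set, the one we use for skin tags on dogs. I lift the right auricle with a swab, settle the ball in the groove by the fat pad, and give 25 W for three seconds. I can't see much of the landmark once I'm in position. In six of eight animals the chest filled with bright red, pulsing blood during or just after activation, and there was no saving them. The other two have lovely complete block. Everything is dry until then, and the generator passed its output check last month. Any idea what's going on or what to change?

You are almost certainly burning through the aortic root, most likely because the ball is too wide. The root borders that groove, and bright, pulsing blood on activation fits. Measure the ball: even a 2 mm tip usually touches the aorta in a rat this size, and yours hides the landmark. Your two successes suggest you are close, with almost no margin. Pause live surgery, review the losses with your veterinarian, and work through these steps.

1. Find the hole. In any saved carcasses, inject dyed saline backward down the aorta under magnification. A scorched root defect confirms it. A ragged hole with tissue stuck to the ball suggests you are also pulling off eschar, so clean the tip and let it cool before lifting. An atrial tear would give darker, welling blood.
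2. Replace the ball with a straight wire about 0.8 mm across, its end polished smooth and blunt. Rest it gently on the surface between the fat pad and aorta, clear of the aortic wall. Lasting block does not require penetration, and an energized needle tends to stick and tear the heart on withdrawal. Verify placement in cadavers of the same size.
3. Get a clear view. Widen the exposure, move the thymus aside, and keep the auricle back with a pointed swab under a microscope. Never fire without seeing both tip and aortic wall.
4. Check the dose with the new tip. Your 25 W for three seconds, or 20 W for five, is a reasonable start, but generators differ. On fresh hearts, use low-voltage contact coagulation, avoiding spray or fulguration, and adjust to a 1 to 2 mm lesion.
5. Let the ECG guide you, initially in terminal procedures. Give one pulse, and if there is no block after a minute, reposition and repeat once. Watch for 15 to 30 minutes before closing. Results with this technique vary between labs, so confirm survival and lasting block in a small pilot.

If your unit can't deliver small, repeatable burns, borrow a finer generator. Targeted ethanol microinjection is a weaker fallback, since its block often wears off. Should the root rupture again, euthanize under anesthesia, as more cautery will only enlarge the hole.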